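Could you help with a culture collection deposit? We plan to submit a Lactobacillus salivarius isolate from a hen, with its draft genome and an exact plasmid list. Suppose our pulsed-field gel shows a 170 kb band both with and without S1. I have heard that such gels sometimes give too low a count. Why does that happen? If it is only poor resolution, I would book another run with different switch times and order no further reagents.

The immediate cause is known. One plasmid enters the gel untreated, while a circle of about the same size remains in the well. S1 opens the circle, and the two then travel together and look like one. Nobody has established whether other pulse settings separate them, so choose Southern blotting over the extra run.

Find candidate replicons among your unplaced contigs, starting with those that carry replication genes. Test suspected circles by outward PCR and sequence the junctions. Order a unique probe for each replicon and rule out cross-hybridization. Load untreated and S1-treated plugs equally, and transfer both lanes along with their wells. A probe that marks the well before treatment and another plasmid's band afterward identifies a second plasmid at 170 kb.

The collection entry should not call anything linear just for appearing in both lanes, as circles can do that too. Cut each plasmid at a single site distant from any putative ends. One full-length product means a circle, and two shorter products mean a linear plasmid. Submit the exact list when your blots and assembly account for the same replicons.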